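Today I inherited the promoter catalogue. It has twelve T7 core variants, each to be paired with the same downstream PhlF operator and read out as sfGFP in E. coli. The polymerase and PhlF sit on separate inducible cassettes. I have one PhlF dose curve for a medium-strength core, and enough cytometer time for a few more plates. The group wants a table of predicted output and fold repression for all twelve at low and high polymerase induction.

The usual fit lets polymerase and repressor compete, with everything falling to one background at saturating PhlF. That would exaggerate fold repression, most of all for my strong cores at high induction. Borrowing the medium core's plateau won't rescue it, because the residual output grows with activation drive. Ten times the drive means about ten times the leak, however much PhlF I add.

So I need drive, x = T/K_A, in two places:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

The last term stays linear and outside the fraction, since leak keeps climbing after activation saturates. Only the activation constant K_A changes among my twelve cores.

My order of work will be as follows.

1. I'll express a reporter from both cassettes to convert inducer doses into relative polymerase T and repressor R.
2. I'll read all twelve assemblies without polymerase. A junction can create a host promoter, which I would redesign or add to that construct's β.
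3. I'll titrate polymerase on the medium core without PhlF to get maximum α, background β, K_A and m. I won't fix m at 1, as T7 tends to be nearer 1.3.
4. I'll check that the inherited curve used fairly strong drive and flattens while R is still increasing. Otherwise I must repeat it, since a saturated cassette can fake a floor. Its transition supplies K_R and n, and δ = (floor − β)/x.
5. I'll get the other eleven K_A values from unrepressed output at subsaturating polymerase.
6. I'll fully repress the weakest and strongest cores at both inductions. Floor minus β against x should form one line through the origin, and I'll compare predictions on log axes so that low values count.

Transfer across polymerase levels is less well supported than transfer across cores, so that last plate matters. Then I can tabulate G(R = 0)/G(R), noting that moving or duplicating the operator requires new K_R, n and δ.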